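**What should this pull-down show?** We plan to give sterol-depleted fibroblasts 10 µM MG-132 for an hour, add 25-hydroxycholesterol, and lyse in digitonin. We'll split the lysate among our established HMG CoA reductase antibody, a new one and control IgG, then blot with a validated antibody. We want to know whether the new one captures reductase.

**Best answer:** Your cells all meet a drug while alive, and anything added to help a measurement can also change the thing measured. Congo red, for example, can stunt bacteria with weak envelopes, so that they seem short of the polysaccharide it stains.

MG-132 can likewise change which proteins accompany reductase. Limited evidence says that it preserves the enzyme and increases bound Insig-1 while reducing bound UBIAD1, which is why partner searches should use a short stimulus without it.

That may well happen in your dishes, but you are scoring reductase itself, with all three antibodies drawing on one lysate. Having less UBIAD1 attached won't change your answer. Expect a reductase band with the established antibody, little or none with IgG, and a matching band with the new antibody if it works. Keep the inhibitor and run it as written.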